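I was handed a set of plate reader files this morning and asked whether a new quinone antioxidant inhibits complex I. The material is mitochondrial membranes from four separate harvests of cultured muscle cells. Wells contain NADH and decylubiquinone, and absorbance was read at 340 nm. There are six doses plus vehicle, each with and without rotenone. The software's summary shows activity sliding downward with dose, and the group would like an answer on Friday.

That summary is a difference between two wells, so I need to know which well is responsible. A quinone could take electrons from NADH by a route that rotenone doesn't block. Having the compound in both wells sounds reassuring, but its contribution cancels only if that route runs equally fast in each. With reactions competing for substrates, I can't assume so.

I'll extract initial NADH oxidation rates for every harvest and dose, calling them T without rotenone and B with it, and calculate S = T − B. Next I'll take changes from the same harvest's vehicle and compute confidence intervals across the four harvests. Then ΔS = ΔT − ΔB will apportion the loss.

Friday's main figure must carry all three curves in nmol/min/mg. If T drops and B stays put, I have support for inhibition. If B grows and T stays put, I should suspect interference. If T drops and B grows, I may be seeing both. Four harvests could leave a broad interval for ΔT, in which case I can't say that it stayed put.

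Should B grow, I'll need a membrane-free plate containing the compound with NADH, with decylubiquinone, and with both. Quiet wells wouldn't clear it, because a bypass might need something in the membranes. Switching to ferricyanide would require fresh controls too, since that acceptor can support enzyme-free NADH oxidation.

I also want an independent readout, probably oxygen consumption, before saying anything about catalysis. A bypass could be masking a real block.

I have no evidence yet that this compound interferes, or at what dose. With constant B and clean enzyme-free controls, I'll accept the software's subtraction. If B explains the slide, I'll tell the group that the rotenone-sensitive rate fell through increased insensitive oxidation, which suggests nonspecific electron transfer, and that we haven't shown inhibition.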